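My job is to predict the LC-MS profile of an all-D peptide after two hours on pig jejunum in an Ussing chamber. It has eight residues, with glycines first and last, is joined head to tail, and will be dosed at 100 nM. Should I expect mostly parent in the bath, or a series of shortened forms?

I'm relying on a modification to shut something down, and partial shutdowns can leave large effects. A mutated binding motif can still block a protein when tethered to it, probably through sheer proximity.

The equivalent here would be trimming of achiral glycines, which can limit a linear all-D peptide to about twice its L form's half-life and shift its main fragment. Labs differ on that, so with a linear compound I'd check.

But trimming needs a free amino or carboxyl terminus, and my two glycines are bonded to each other in a ring. The twofold estimate doesn't apply. I'll predict mostly parent, with no end-trimmed series, and use our standard time course.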